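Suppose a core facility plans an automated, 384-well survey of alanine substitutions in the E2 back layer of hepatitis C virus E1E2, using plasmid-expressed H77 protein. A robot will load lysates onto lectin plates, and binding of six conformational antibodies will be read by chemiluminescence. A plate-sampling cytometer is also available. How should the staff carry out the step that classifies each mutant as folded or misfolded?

**1. Can the plate readings supply the classification alone?**

They cannot. In this region, many mutants that pass lectin-capture ELISA look globally misfolded by flow cytometry of fixed, permeabilized cells. The cause is unresolved, and a robot with a luminescence reader still measures captured lysate protein.

**2. How should the calls be made?**

Titrate each antibody into its linear range on wild type. Take roughly ten passing mutants, some buried and some conserved, plus wild-type, mock, misfolded and expression controls. Test replicate transfections by ELISA at routine and titrated dilutions, and by cytometry with 4% paraformaldehyde fixation and 0.1% saponin. Calculate (mutant − mock)/(wild type − mock). Within each format, six values below 0.5 indicate possible global misfolding.

**3. Which result wins if they conflict?**

Neither has been shown to be more accurate. Use the diluted ELISA if it removes the conflict. If it does not, survey the region in both formats, record discordant mutants as format-dependent and require an independent stability or functional result before reporting tolerance.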